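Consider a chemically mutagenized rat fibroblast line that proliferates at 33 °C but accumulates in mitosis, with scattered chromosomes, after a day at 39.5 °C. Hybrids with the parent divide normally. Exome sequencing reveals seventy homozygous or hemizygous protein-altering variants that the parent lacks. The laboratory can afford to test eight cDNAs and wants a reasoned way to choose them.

Keep the nonsense, frameshift and canonical splice variants in contention. The reason follows from how the line was isolated.

Let A(T) be the activity a gene supplies at temperature T, and R(T) the activity division requires. The selection demanded only that A(33) ≥ R(33) and A(39.5) < R(39.5).

These inequalities hold if A falls with heat, as for an unstable protein. They also hold if R rises. In particular, a null has A = 0 throughout, and passes whenever R(33) = 0 and R(39.5) > 0. A missense-only filter silently excludes this solution.

Essentiality databases report roughly whether R(37) exceeds zero. That quantity appears in neither inequality, so dispensability there cannot disqualify a gene.

Both solutions do predict failure of a process that the gene serves. Therefore rank all seventy variants by links to spindles, kinetochores and related functions. Share the eight places between conserved missense changes in essential genes and damaging changes regardless of essentiality, taking the best matches first. Nothing here says which solution is commoner, so let rescue by wild-type, but not mutant, cDNA decide.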